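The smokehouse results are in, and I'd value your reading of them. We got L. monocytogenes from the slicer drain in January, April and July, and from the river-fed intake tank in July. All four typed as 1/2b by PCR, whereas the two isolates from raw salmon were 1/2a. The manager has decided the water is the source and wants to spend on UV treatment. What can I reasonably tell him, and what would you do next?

You can tell him that the water is a plausible source, but these results don't justify buying UV yet. The PCR identifies a broad group containing many unrelated strains, so the four isolates may not match. They may not even share a serotype, since some 4b and 1/2a strains, including ones in surface water, give the 1/2b pattern after losing or gaining marker genes.

My best bet is a resident strain in the drain or slicer, given three positives over six months, and UV wouldn't remove that. The tank was positive only in July, although that says little unless it was tested earlier. Two salmon isolates are also too few to clear the fish.

I'd send all six isolates for whole genome sequencing. Drain isolates within about seven cgMLST alleles of each other would suggest persistence or repeated entry from one source. A distant tank isolate would weaken his case, while a close match would support a link without showing its direction. PFGE is a reasonable fallback.

Meanwhile, swab the dismantled slicer, then deep clean it and the drain, avoiding pressure hoses. Test finished product and food contact surfaces now, holding affected batches pending results. Sample a litre each from the river inlet, tank and taps weekly for a month, along with incoming fish, keeping several colonies per positive.

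The tank needs cleaning and disinfecting regardless. If it supplies food areas, use potable water until it's cleared. Repeated inlet positives would make a good case for filtration and UV.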